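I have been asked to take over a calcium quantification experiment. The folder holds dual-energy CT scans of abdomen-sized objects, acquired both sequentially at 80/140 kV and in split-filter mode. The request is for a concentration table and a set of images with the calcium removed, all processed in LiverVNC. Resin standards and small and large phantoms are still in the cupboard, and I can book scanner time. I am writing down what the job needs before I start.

These data arise because calcium attenuates a low-energy beam more strongly than a high-energy one. Plotting one HU value against the other for several concentrations gives a line, and its slope R tells the software how to subtract calcium. The surrounding object filters both beams, so R depends on size.

I am tempted to say that a larger object must lower R. In fact, it can rise with size in sequential 80/140 kV scans while falling in split-filter scans. I need that direction before predicting any bias, because LiverVNC's default correction appears to shift my entry as it would shift a head-sized iodine ratio. That is too far for calcium, and entering a body-sized value would count size twice.

My guide is calculated/true ≈ (R_true − 1)/(R_effective − 1). An upward shift in the sequential data should leave bright calcium and lose about a fifth of the concentration. A downward shift in the split-filter data can take the denominator to zero or past it, saturating the image in either direction.

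I will therefore work through each mode as follows.

1. I'll scan several concentrations and a blank in the phantom matching our objects, then repeat in the small one.
2. I'll fit low-energy HU against high-energy HU at both sizes and note the trend.
3. I'll turn the iodine beam-hardening correction off and enter the slope for the matching size.
4. I'll set fat and resin as the bases for these standards.
5. I'll calibrate enhancement against concentration separately for each size.
6. I'll compare virtual non-contrast values with the blank, since resin need not read zero. Residuals growing with concentration call for a lower ratio, and falling ones call for a higher ratio.

Extra dose or iterative reconstruction would only reduce the noise around a biased mean. The expected magnitudes come from one scanner and software version, so my own calibration takes precedence.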